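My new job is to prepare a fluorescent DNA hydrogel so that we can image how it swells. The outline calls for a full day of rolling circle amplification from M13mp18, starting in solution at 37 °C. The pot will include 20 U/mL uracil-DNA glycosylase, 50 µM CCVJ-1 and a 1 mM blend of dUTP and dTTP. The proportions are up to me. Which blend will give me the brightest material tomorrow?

The full day of incubation is what matters here. Generous dUTP wins in this system for only the opening 100 minutes or thereabouts, and lengthy reactions end up brighter below 2%. If I compared blends briefly this afternoon, I would pick the wrong one for tomorrow.

I need to tolerate a faint beginning, then, and assess brightness at harvest against a companion tube containing no dUTP. I'll pipette dUTP to 10 µM and dTTP to 990 µM, and leave that 1% blend for the whole day.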